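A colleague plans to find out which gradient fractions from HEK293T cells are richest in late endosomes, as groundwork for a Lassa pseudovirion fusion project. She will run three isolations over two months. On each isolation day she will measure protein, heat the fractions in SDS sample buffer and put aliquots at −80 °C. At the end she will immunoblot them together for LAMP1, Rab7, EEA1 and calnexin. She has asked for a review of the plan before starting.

The plan is sound. Storage at −80 °C causes trouble when HEK293T endosomes are later used to make supported planar membranes. Those membranes are malformed, and they dock Lassa pseudovirions normally while failing to support fusion. Her fractions, however, will already be denatured in sample buffer and are going onto a gel. A blot needs neither a bilayer nor active lipids and proteins, so there is no fusion activity to protect.

She can proceed as follows.

1. Collect fractions of equal volume on ice with protease inhibitors present, and keep some of the starting post-nuclear supernatant as a reference.
2. Measure protein in each sample before adding sample buffer, whose ingredients interfere with many protein assays.
3. Add one volume of 4× reducing sample buffer to three volumes of sample. Heat under conditions suited to the antibodies, commonly 70 °C for ten minutes.
4. Divide into single-use aliquots, label them with the isolation and fraction number, and freeze at −80 °C.
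5. On the day of blotting, warm the aliquots until any precipitated SDS dissolves, then mix and spin briefly.
6. Load equal volumes across each gradient, with the reference sample and a molecular weight ladder on every gel.
7. Run the gels, transfer the proteins and check the transfer with a total protein stain.
8. Block the blots, probe for the four markers and image them without saturating the bands.
9. Express each band as a share of that marker's total across its gradient. Look for fractions high in LAMP1 and Rab7 but low in EEA1 and calnexin, and check that the three isolations agree.

Holding these samples until they can be processed together is convenient and keeps the blotting conditions consistent. She should freeze them as proposed and start the first isolation.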